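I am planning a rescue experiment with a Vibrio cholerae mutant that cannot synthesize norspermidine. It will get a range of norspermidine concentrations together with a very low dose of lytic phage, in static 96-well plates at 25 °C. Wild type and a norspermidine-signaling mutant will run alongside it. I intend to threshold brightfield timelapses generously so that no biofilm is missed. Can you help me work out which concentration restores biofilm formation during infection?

The most useful addition is a phage-treated strain that cannot make the matrix polysaccharide VPS, such as ∆vpsL. Under conditions like yours, with at least one phage, VPS-null cells and norspermidine-signaling mutants form aggregates. Wild type also lyses but does not form them. Your synthesis mutant may aggregate too, and any clumps admitted by a generous threshold would be credited as VPS-dependent biofilm. That has not been shown to conceal a defect, but a small pilot will tell you whether your software counts them.

1. Image a few wells each of wild type and ∆vpsL with phage for the entire run, using your intended settings. Whatever the null forms defines what should not count.

2. Normalize local contrast and threshold. Score the images both with and without removal of connected objects above an area cap, and view the masks over the originals.

3. If the uncapped null is near zero relative to wild type, leave the cap out. Optical differences reportedly keep the aggregates out of one pipeline's masks, although that pipeline filters by size as well.

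4. If the null scores appreciably, place the cutoff between its aggregates and wild-type biofilms. One setup removes objects larger than 0.026 mm², but take your value from your own images. This recipe is workable, with no claim to being the best.

5. If no cutoff removes the aggregates while keeping wild-type biofilms, switch to matrix labeling.

6. Run the concentration series with the infected null alongside, and apply identical processing to every strain and concentration.

7. Confirm the ranking with a readout that needs no segmentation, such as a matrix-gene luciferase reporter. It will tell you about promoter activity rather than matrix laid down.

When the infected null reads near zero and wild-type biofilm is retained, report the lowest concentration that brings the synthesis mutant's score back to the wild-type range.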